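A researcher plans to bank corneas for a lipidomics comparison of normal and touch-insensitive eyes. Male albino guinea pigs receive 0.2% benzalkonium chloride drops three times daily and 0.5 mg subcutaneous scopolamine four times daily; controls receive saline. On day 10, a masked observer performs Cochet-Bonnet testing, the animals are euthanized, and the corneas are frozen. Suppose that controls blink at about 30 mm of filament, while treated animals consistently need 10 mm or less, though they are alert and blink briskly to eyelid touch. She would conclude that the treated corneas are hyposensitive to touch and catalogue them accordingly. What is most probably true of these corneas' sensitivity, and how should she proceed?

What she records is a blink, so I would first ask whether anything besides corneal sensation could have suppressed it. A shorter filament presses harder, so needing 10 mm instead of 30 mm points in the right direction, and the difference in force is large. Scopolamine reaches the brain and could dull responsiveness, but these animals are alert and blink briskly to eyelid touch. That makes sedation or a failure of eyelid closure an unlikely explanation.

Next I would consider the stimulus. Nylon softens with humidity, but that should affect both groups tested in the same room, and it would hardly produce such a consistent gap. Dilated pupils might compromise the observer's masking or alter responses to the approaching filament, yet the controls also have to reach a force threshold before blinking, which argues against a mainly visual response. Guinea pig corneas are fairly insensitive to begin with, but controls at 30 mm leave enough range to detect a loss.

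Could the treatment have made the corneas more sensitive instead? Dry, inflamed eyes can be painful, but ongoing irritation can coexist with a raised touch threshold, and her label concerns only touch. Benzalkonium chloride at 0.2% is far above ordinary preservative concentrations and damages corneal nerves as well as epithelium, so reduced sensation after ten days is biologically plausible. Testing on the day of collection also leaves little opportunity for recovery before freezing.

I am fairly confident that these corneas really are hyposensitive to touch, and she should catalogue and bank them as planned. Her one precaution should be to include the treatment in the label, since lipid differences could reflect detergent injury or reduced tearing as well as the sensory loss.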